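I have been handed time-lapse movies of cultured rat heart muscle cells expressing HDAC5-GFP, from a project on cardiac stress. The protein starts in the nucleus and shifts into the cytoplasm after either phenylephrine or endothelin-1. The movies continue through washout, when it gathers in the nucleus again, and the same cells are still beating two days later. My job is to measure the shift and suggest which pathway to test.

Could this be indiscriminate escape? That worry arises when a treatment is killing cells, because failing nuclei can release many proteins together, and I would then need a related nuclear protein imaged under each stimulus. These cells, however, keep beating and concentrate HDAC5 in their nuclei again, so I am looking at reversible transport in living cells. I will proceed normally, subtracting background and comparing the cytoplasmic share of total fluorescence with that in untreated wells. Both agonists act through Gq-coupled receptors, so I will suggest testing that shared pathway first.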